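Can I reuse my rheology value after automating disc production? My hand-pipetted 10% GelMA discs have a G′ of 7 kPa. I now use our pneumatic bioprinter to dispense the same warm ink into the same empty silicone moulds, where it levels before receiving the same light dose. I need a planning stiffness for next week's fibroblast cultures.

Yes, plan on about 7 kPa. Cast values become misleading when GelMA is printed into a gelatin microparticle bath. There, particles probably get trapped in the ink and melt out, and the gel can end up more than ten times softer even at full infill.

Your ink levels in empty moulds, with no bath to mix into it, so your printer is simply making castings. With the same formulation, thickness and cure, no correction is needed. Check a few discs on the rheometer as you would for any new batch.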